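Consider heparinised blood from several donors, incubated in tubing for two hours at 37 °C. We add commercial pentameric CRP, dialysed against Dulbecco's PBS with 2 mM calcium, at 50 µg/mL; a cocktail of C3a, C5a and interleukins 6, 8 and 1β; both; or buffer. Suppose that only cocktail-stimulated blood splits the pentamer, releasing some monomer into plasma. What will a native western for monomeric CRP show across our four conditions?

Your blot depends on having both pentamer to split and stimulated blood to split it, so the first thing I would consider is the donors' own CRP. The cocktail-only tube does contain substrate, but healthy donors typically have roughly 1 to 3 µg/mL in plasma, against the 50 µg/mL you add. If a similar fraction dissociates, that gives only a few percent of the signal in the combined condition. The IL-6 won't raise it appreciably, because there is no liver in the tubing. A donor with CRP in the tens of µg/mL would be different, so baseline values are worth recording.

I would also consider whether handling could create monomer signal where none existed. Calcium depletion destabilises the pentamer, but your stock contains calcium and heparin doesn't chelate it. Pentamer can partly unfold on a blotting membrane and expose monomer epitopes, but by then the gel has separated the forms, so that signal would lie at the pentamer position. Purified pentamer and monomer standards will distinguish them, provided you keep the samples unheated and free of EDTA and denaturing concentrations of SDS.

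Finally, newly formed monomer sticks to cell membranes and microvesicles, so some will be lost with the cells or run high in the gel. That would erase the band only if retention were nearly complete, and you are supposing that some is released into plasma. It does mean that the band will underestimate total conversion.

I would expect a clear monomeric CRP signal in the CRP-plus-cocktail lane, and none above background with buffer or CRP alone. Cocktail alone should be blank or very faint, with any trace coming from endogenous CRP. If your antibody also recognises pentamer, both CRP-supplemented lanes will show a strong pentamer band, with the additional monomer band evident only in the combined condition.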